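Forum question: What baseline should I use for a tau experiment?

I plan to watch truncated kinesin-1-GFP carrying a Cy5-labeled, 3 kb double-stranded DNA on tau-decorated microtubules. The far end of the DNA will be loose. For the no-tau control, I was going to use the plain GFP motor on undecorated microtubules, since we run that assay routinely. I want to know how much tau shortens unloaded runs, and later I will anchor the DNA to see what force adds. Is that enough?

Best answer: That comparison could understate tau's effect or miss it altogether, because you would be changing the cargo along with the tau. Free 3 kb DNA lengthens the runs of at least one truncated kinesin-1 by something like 1.5-fold. The number is not firm, but suppose it held for yours and tau cut durations by a third. The two changes would cancel, and tau would look harmless.

Measure bare and DNA-carrying motors together, both with and without tau.

1. Prepare a mixture in which only some motors have DNA. GFP alone marks a bare motor, and GFP moving with Cy5 marks a carrier, provided the DNA is well labeled.
2. Budget for carrier runs lasting 1.5 times your usual bare duration. Choose movie length, laser power and microtubule length so that even twice the usual mean would be captured.
3. Take two-color movies in about three independent chambers per tau condition, keeping the buffer fixed.
4. Score the two classes separately, with the same minimum duration, t0. For a single exponential with little bleaching or truncation, the fitted mean is the average of (duration − t0) over runs that pass the cutoff.
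5. In each condition, calculate the carrier mean divided by the bare mean. Bootstrap it by repeatedly resampling runs and refitting. A broad interval calls for more runs. A narrow one around 1 lets you use one baseline, while one clearly above 1 means keeping both and planning with your own ratio.
6. Calculate tau's effect within each class, comparing bare with bare and carrier with carrier.

When you anchor the DNA, measure those stalls directly, since the free-DNA factor does not transfer to a taut tether. Nobody has settled which baseline better represents zero load, so unless yours match, report the stalls against both at each tau concentration.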